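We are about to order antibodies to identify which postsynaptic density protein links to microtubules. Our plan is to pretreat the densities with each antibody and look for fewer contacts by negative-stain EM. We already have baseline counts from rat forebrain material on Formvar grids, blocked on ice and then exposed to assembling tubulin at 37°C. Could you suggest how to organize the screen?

Contact counts on grids include microtubules that stuck to the film and merely happen to touch a density. Blocking only on ice can leave plenty of that adhesion at 37°C, so your baseline may be inflated, and an effective antibody could look weak. Rebuild the baseline first.

1. After cold blocking and rinsing, block again at 37°C for 15 minutes with 10% goat serum containing protease inhibitors at 1:100. Rinse briefly, then add tubulin. A warm buffer soak cannot substitute, since it leaves any sticky sites uncoated.
2. Count microtubules in random fields on grids lacking densities, with no blocking, cold blocking, or both blocks. Unblocked film verifies polymerization. Prolong the warm block if the twice-blocked film is not nearly clear. Do this even if time is short, as the step has mainly qualitative support from a single system.
3. Measure residual chance contact using latex beads of similar size, blocked the same way.
4. Order antibodies only if densities exceed the beads, and use both blocks throughout the screen. Reduced contact could reflect either less capture or less nucleation.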